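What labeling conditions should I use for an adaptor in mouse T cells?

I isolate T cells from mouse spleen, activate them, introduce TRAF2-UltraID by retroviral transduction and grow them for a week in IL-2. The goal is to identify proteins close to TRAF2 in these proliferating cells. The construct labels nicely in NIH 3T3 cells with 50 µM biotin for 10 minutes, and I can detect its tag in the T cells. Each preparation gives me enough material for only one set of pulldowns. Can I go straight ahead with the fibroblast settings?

Spend one preparation on a titration, with 500 µM biotin for 16 hours as the leading candidate. In expanded primary human T cells, the pulse you use for fibroblasts can be too weak to detect, and labeling may take ten times the dose and hours of incubation. Dividing T cells have a high demand for biotin, which is a possible but unconfirmed reason. The human settings are only working values, and you will need to establish whether they transfer to mice.

1. Aim for roughly one cell in five transduced, and sort for the reporter. This keeps overexpression down.

2. Alongside the bait, grow untransduced cells and cells with UltraID attached to an inert protein of comparable size. Match their activation states.

3. Stay with your complete, biotin-containing medium. Starving T cells of the vitamin can trigger stress and inflammatory pathways, so let the controls account for background.

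4. Split each population five ways: no supplement, 50 µM for 2 hours, 50 µM for 16 hours, 500 µM for 2 hours and 500 µM for 16 hours. Incubate at 37°C. Add your 10-minute condition if you have spare cells.

5. Dose from a water-based stock, as 50 mM biotin in DMSO contributes 1% solvent at the top concentration.

6. Wash the cells several times, lyse them and probe equal amounts of protein with streptavidin. The washes become especially important for pulldowns, where residual biotin competes for the beads.

7. Select the mildest condition whose signal stands well above the unsupplemented sample and whose bands differ from the inert fusion. Longer exposure can increase background.

8. Make sure that this treatment leaves survival, CD69 and cytokine output unchanged.

For the full experiment, measure the input proteomes too, confirm enrichment of known TRAF2 partners, and repeat with an independent preparation before trusting new hits.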